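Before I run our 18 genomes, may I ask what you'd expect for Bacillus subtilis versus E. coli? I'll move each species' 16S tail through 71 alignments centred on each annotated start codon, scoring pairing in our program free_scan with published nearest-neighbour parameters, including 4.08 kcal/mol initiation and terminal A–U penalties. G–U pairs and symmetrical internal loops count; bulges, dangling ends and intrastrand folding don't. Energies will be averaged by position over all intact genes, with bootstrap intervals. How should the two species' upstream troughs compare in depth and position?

Let's put the pairing energies beside the cost of starting a helix. Both tails contain CCUCCU, so the difference should come mostly from the messages. A short match such as GGAG earns roughly 7.7 kcal/mol in stacking, leaving about −3.6 after initiation. A full AGGAGG comes to roughly −8.5. E. coli often uses short Shine–Dalgarno matches, whereas B. subtilis more consistently uses long ones, so we expect its typical gene to bind a few kcal/mol more strongly.

Could free_scan manufacture a trough? We apply the same rules at all 71 alignments, so an error in initiation or terminal penalties could shift the baseline or depth, but it has no way to select a position upstream of the start codon. Provided every alignment has a full sequence window, a local trough has to come from the sequences. A given four-base match occurs by chance roughly once in 256 alignments, somewhat more with G–U pairs, whereas real sites crowd into a few alignments in most genes. Omitting folding and dangling ends changes absolute energies, but is unlikely to reverse so large a species difference.

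Then we consider the averaging. Spacing varies over roughly four or five registers, so only a fraction of genes give their best score at any one position. Both mean troughs will be much shallower than the individual sites, but B. subtilis would need a far broader spacing distribution to lose its advantage, and ribosome geometry constrains both.

We should therefore see a clear upstream trough in each species, with B. subtilis deeper, as a rough estimate by one and a half to two times. The positions should nearly coincide, with the paired motif centred roughly 8 to 12 bases before the start codon and B. subtilis perhaps a base or two farther upstream. Index both tails from their shared core so that different tail lengths don't add an offset, and go ahead with the run.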